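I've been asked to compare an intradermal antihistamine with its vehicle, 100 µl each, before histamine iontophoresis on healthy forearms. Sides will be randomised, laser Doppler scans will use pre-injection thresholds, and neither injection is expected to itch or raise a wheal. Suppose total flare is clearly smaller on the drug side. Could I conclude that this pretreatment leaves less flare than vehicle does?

People will ask about left and right arms differing, but randomisation covers that.

What catches my eye is an injection presumed quiet because it lacks symptoms. Signals with additional requirements overlook real activity, as when motors bound to a microtubule give little diffraction because they aren't also held in order. Itch needs perception and a wheal needs leakage. Without either, saline can produce around 3 cm² of flare, and 1 mg of furosemide can add 3–4 cm². Labs differ on this, so anyone interpreting an enlarged flare should check the injection alone.

But hidden dilation adds flare, and my supposed result is a decrease. If the antihistamine dilates vessels itself, that is already included in the total I'm asked about, and the vehicle arm gets the same needle and volume. I'll run the ordinary paired comparison and, given that result, report less total flare than with vehicle, with a confidence interval.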